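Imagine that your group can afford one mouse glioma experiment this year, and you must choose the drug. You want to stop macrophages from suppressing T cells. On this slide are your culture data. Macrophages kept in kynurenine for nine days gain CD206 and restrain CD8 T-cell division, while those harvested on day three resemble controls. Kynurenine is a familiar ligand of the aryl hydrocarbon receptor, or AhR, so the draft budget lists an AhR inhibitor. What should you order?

Look at the nine-day wait. That gives macrophages ample time to metabolize kynurenine to quinolinate, the likelier cause of this phenotype. Choose your drug from the label on the bottle, and you may spend the year inhibiting the wrong target.

So buy one more round of cultures. Treat with vehicle, kynurenine or the same concentration of quinolinate, and do all three in both normal and kynureninase-knockout macrophages. Use mass spectrometry to establish that the knockout cuts quinolinate production. Then stain for CD206 and add T cells, starting near five per macrophage and adjusting until controls barely suppress.

What would convince you? Kynurenine should fail in the knockout, and quinolinate should still succeed, because it enters beyond the missing enzyme. That rescue also shows that the cells remain able to respond.

With that pattern, quinolinate production becomes your leading drug target. Downstream, quinolinate is thought to activate NMDA receptors, causing loss of Foxo1 and freeing PPARγ. The receptor evidence is mainly pharmacological, so check it by knockdown. AhR might still contribute, but you would need to demonstrate that separately.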